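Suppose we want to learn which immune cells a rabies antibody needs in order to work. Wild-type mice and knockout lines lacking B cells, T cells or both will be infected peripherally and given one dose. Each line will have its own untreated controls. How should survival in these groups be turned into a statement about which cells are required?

A treated mouse alive at the last control death is either lastingly protected or going to die later. Call those fractions of the group P and D. Early survival measures P + D, whereas our question concerns P.

D can be large. For at least one antibody, treatment without adaptive immunity only delays death, so a knockout can match wild-type survival early while its P is zero. Nor can we set D to zero in wild-type mice, which can relapse with some lyssaviruses despite clear early brain scans. Laboratories differ on this, so measure it in every line.

Only waiting separates the terms. Virus can surge in the brain two to three weeks after dosing, and occasional rabies deaths can come ten weeks after infection. Therefore record weight and signs to about day 100 and estimate, for each genotype and dosing time:

D = early survival − final survival.

Confirm that late casualties have brain viral RNA loads like those of sick controls. Final survival then estimates P over that period, so we will identify the required cells by comparing each knockout with wild type at day 100.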